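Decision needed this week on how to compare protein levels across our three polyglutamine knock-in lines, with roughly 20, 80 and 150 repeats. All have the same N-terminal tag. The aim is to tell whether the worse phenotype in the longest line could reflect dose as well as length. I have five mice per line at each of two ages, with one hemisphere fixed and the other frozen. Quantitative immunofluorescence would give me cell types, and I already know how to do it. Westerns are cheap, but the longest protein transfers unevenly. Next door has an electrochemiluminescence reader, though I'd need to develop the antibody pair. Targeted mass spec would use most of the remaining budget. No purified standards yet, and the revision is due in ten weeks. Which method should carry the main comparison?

I'd use targeted mass spec, because repeat length can distort antibody signal as well as transfer, confounding the very comparison you need.

Measure two or three shared peptides away from the repeat against heavy-labelled versions, so no purified protein is needed. Order them and book the facility this week. Pilot one sample per line, then run all thirty in randomised order. Digest uncleared, strongly denatured homogenate from the same region, using formic acid for resistant aggregates. Give the younger age most weight, since cell loss complicates the older one. If the mice are heterozygous, you'll need a tag-specific peptide to distinguish the alleles.

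Use immunofluorescence to show cell types. If the pilot fails by week four, fall back on denatured anti-tag dot blots with dilution series, which avoid gel transfer.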